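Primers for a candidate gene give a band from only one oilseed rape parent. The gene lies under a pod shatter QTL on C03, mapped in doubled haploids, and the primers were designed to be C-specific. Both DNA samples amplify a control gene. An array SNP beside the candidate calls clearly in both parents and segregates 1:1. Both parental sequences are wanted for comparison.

The usual remedy is to redesign the primers, but that trusts the SNP as proof that the target exists. Its probe may be reading the A homoeologue in a parent without the C segment. Inspect the unfiltered genotypes in physical order for adjacent failures shared by that parent and the same half of the population. Then use primers common to A and C, flanking distinguishing bases, and Sanger sequence both parents. A-only peaks suggest loss of C. Return to primer redesign if double peaks show that both copies are present.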